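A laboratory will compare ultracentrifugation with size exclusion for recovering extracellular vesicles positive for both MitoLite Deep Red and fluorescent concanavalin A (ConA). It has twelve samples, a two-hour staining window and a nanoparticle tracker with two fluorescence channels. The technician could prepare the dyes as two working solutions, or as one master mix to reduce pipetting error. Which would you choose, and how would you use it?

Model answer. A master mix commits both probes to reaching the sample at the same moment. This is harmless only if neither affects the other, and distinct binding targets do not establish that. One probe might cover a surface that the other must cross, or dim its fluorescence.

Although the mechanism is unsettled, ConA supplied together with MitoLite can wipe out nearly all MitoLite detection. Double positives would be missed after either purification method. The mix could give very consistent counts that wrongly suggest both methods recover almost none of the desired vesicles.

I would choose two solutions, because they allow MitoLite a head start. Each 10 µL sample, at about 1 × 10¹⁰ particles/mL, receives 1 µL of MitoLite and stands in the dark at room temperature. After an hour, a sensible but unoptimized interval, it receives 1 µL of ConA with no wash. At two hours it is diluted to 1 mL with PBS and measured. Since some interference can persist, I would also stain material from each method with each dye singly, and compare positive fractions in both channels before ranking the methods.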